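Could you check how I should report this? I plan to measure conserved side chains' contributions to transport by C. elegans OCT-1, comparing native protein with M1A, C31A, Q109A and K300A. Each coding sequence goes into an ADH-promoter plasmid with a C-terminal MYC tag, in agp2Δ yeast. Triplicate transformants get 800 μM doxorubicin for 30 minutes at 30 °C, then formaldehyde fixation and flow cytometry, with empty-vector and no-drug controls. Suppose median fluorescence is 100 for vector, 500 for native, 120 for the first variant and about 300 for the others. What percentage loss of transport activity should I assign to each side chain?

Let's do the arithmetic first. Subtracting the vector signal of 100 leaves 400 for native OCT-1, 20 for M1A and about 200 for each of the others. That gives apparent uptake losses of 95% and 50%. Before we assign those to side chains, we need each construct to deliver a comparable amount of the same protein to the membrane.

M1A fails that requirement, because methionine 1 is encoded by the start codon. With the tag at the C terminus, there is no upstream tag to supply another start. Changing ATG to an alanine codon means ribosomes scan past it and begin at a later AUG, making either an out-of-frame product or a shortened protein that may not be targeted properly. We therefore expect essentially no full-length transporter, which is enough to explain a reading near vector. This methionine is conserved because translation starts there, and the result tells us nothing about its side chain's role in transport.

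The other three should initiate normally, but they could alter folding, stability or trafficking. Halving the amount at the surface would explain their entire effect, and a twofold change is quite plausible for a point mutant of a membrane protein expressed in yeast. We can use the MYC tag to check full-length protein by immunoblot, together with localisation or fractionation to estimate how much reaches the plasma membrane.

So we should assign no percentage to the Met1 side chain. Report M1A as a start-codon mutant with near-background uptake, expecting its full-length MYC band to be absent. For C31A, Q109A and K300A, report about 50% less OCT-1-dependent doxorubicin accumulation at 30 minutes. We can call that reduced activity per transporter only if surface levels are comparable and uptake is still linear with time. To probe the N terminus itself, keep the ATG and alter the residues after it.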